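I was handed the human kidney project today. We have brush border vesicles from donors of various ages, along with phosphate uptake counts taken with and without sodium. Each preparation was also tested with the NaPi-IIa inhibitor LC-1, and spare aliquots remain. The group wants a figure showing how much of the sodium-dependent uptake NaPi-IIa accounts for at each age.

A quick plot of LC-1 inhibition labeled "NaPi-IIa" would be roughly 20–40 percentage points too high, and could double the value for older adults. Despite its published target, LC-1 also blocks NaPi-IIb and NaPi-IIc, and my existing counts cannot disentangle them.

I therefore need a fresh run that includes BAY-767, which is selective for NaPi-IIa. After titrating both compounds, I will divide each preparation among vehicle, BAY-767 and LC-1, all at 1% DMSO, and take triplicate ten-second uptakes in NaCl and KCl. The NaCl-minus-KCl differences give me V, S and P, respectively.

Each donor's bar will have three segments. NaPi-IIa is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 transport is 100 × P/V. I will group the bars by age and sex.

I should look for plateaus in the titrations, since partial block by BAY-767 would shift some NaPi-IIa into the middle segment. Wherever the vesicles have run out, I can only label the old LC-1 result as total SLC34 activity.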